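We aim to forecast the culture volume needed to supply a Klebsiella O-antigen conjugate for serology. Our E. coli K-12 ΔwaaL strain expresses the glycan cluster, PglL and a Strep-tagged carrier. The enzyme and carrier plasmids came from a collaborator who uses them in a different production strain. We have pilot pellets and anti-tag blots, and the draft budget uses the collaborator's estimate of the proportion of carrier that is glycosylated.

Conversion figures do not transfer between hosts, even with the same enzyme and carrier. K-12 ΔwaaL makes no O-antigen but retains O-antigen genes that hinder some systems, while others convert well. We will therefore measure our own fraction as ladder signal over ladder plus unmodified signal, using unsaturated blots with background subtracted. If it is low, we will try deleting wbbH through wbbL, sparing wecA, and compare hosts under matched conditions. This can matter about tenfold for PglL with O2 galactan, though other glycans are uncertain. The forecast will use purified conjugate sugar per litre from the final host.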